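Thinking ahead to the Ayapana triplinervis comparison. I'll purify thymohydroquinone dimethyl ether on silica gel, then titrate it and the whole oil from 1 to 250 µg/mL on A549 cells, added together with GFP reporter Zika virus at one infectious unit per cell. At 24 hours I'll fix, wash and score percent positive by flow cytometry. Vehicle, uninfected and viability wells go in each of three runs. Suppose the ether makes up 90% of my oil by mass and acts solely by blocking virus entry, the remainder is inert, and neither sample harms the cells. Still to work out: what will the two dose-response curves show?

We're borrowing an assay suited to dissolved, nonvolatile drugs, so it assumes that the dose we add stays available. Our ether is oily and somewhat volatile, and could evaporate, enter the plastic or form droplets near 250 µg/mL, roughly 1.3 mM. To separate the curves, though, those losses must differ between samples. Both are mostly the same molecule, handled identically, so we expect similar losses. They could shift both apparent potencies or flatten both curves at the top, with little effect on the comparison.

Could the timing hide an entry block? We add compound with the virus, so it is present when needed. One infectious unit per cell initially infects roughly 63% of cells at most, leaving room to see inhibition as fewer GFP-positive cells.

We should therefore see two nearly superimposed curves, with percent positive falling as dose rises, provided the active range lies within our titration. At any mass concentration the oil supplies 90% as much ether, so its IC50 should be about 1.11 times that of the pure compound, with the same shape and plateau. That 11% shift will probably be too small to resolve in three runs. Plotted against ether content, the curves should coincide, while viability stays flat.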